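Opposed feeds of acid and base are used to turn a surfactant on and off in a shallow well, and so move floating droplets. The liquid circulates even when a surfactant ingredient is left out, possibly because the feeds are dense. Only the clustering of the droplets needs the surfactant.

Fluorescent probes for cathepsin proteases pose a related problem in serum-grown cells. Some label albumin strongly even with their reactive group removed, for reasons unknown, so total fluorescence exaggerates protease activity. In each case, part of the readout survives removal of the feature supposed to cause it.

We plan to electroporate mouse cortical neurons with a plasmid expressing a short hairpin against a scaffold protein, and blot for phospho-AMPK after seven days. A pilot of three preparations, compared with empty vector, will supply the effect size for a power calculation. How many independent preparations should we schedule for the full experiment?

That number depends on a comparison whose control lacks more than the feature under test, so the measured effect may include a generic component. Empty vector matches the electroporation but makes no hairpin. Hairpin production could contribute here as the feeds or albumin labeling do above. An inflated pilot would have us schedule too few preparations, while more would only measure the wrong difference precisely.

In fly neurons, driven hairpins without a target can raise head phospho-AMPK two- to threefold. Mouse neurons may differ, so check before scheduling. Unlike albumin, any extra signal would lie in the very band we want, and must be estimated from separate cultures.

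1. Add a non-targeting hairpin to the pilot, with the same backbone, promoter and DNA dose.
2. Split every preparation among all groups, and blot them together.
3. Divide non-targeting signal by empty-vector signal to estimate any artifact.
4. Calculate replicates from the size and variability of the knockdown-to-non-targeting ratio, and keep that comparison in the full experiment.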